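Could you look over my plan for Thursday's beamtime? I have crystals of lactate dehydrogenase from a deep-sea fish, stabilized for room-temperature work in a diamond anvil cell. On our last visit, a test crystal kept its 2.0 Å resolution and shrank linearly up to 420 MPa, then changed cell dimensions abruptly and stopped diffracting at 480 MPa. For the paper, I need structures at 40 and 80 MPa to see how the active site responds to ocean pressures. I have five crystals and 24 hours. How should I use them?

Take a crystal straight up to 40 MPa at your normal rate, and collect when the pressure reading and unit cell have settled. Then do the same at 80 MPa, changing to a fresh crystal if radiation damage is becoming noticeable.

The failure at 480 MPa would matter if you wanted a structure beyond it. Driving a crystal through a conformational transition can ruin its order, probably because the molecules switch out of step, and in that case I would budget a night at a pressure well short of the transition. Your highest target, however, is 80 MPa, far inside the range where your test crystal shrank linearly and kept its resolution. You never approach the transition, so that wait would only use up beamtime.

Spend the hours on an ambient dataset in the same medium and on repeating both pressures with another crystal. Measure the pressure before and after each dataset, and keep the doses similar. Expect small structural shifts, and trust those that appear in both crystals.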